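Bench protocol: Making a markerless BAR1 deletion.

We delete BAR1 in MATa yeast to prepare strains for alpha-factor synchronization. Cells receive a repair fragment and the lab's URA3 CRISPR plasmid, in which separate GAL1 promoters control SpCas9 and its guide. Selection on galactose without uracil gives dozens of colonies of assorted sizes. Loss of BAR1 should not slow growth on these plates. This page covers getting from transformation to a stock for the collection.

Choose small colonies and pass over the large ones, even though this deletion is harmless.

1. Verify that your plasmid map shows two GAL1 promoters. Recombination between them tends to give vigorous but poorly edited colonies, apparently by removing editing components and leaving URA3. Mixed sizes with just one copy would not justify this preference.
2. Plate thinly and allow four to five days at 30°C. Cells making nuclease and repairing breaks need that time, and crowding would disguise the size classes.
3. Collect eight to twelve small, isolated colonies. Log their sizes now, as restreaking loses that information. With a new backbone, include a few large ones to check that the pattern holds.
4. Test by PCR from outside the repair fragment's arms and sequence clean deletions, since some small colonies will be unedited.
5. Size later screens as n = ln(0.05)/ln(1 − p), rounded up, where p is the edited share of small colonies. At one quarter, eleven give a 95% chance of a positive.
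6. Evict the plasmid and compare growth with the starting strain. Lasting slowness points to another defect, such as a petite mutation.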